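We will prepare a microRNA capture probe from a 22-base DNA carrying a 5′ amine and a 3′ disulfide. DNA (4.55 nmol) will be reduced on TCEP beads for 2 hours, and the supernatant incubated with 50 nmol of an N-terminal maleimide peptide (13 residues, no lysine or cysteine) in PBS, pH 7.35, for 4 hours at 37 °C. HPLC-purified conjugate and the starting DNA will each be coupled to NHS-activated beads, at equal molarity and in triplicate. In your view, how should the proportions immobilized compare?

NHS coupling needs an accessible primary amine, so the question is whether the conjugate keeps its 5′ amine. Maleimide selectivity, familiar from protein labelling, relies on amines being mostly protonated near neutral pH. An alkylamine linker, with a pKa around 10.5, meets that condition: only about 0.1% is unprotonated at pH 7.35, and the thiol reacts roughly a thousand times faster or more.

The elevenfold excess and four hours at 37 °C do allow some amine addition once the thiol is consumed. However, a noticeable loss of coupling would require tens of percent of the purified material to be blocked. At the likely submillimolar peptide concentration, a rough estimate is a few percent. That material would mostly carry two peptides and should separate on HPLC.

The peptide could also compete or obstruct, but it has no lysine, its N-terminus carries the maleimide, and it sits at the opposite end of the DNA. Its modest bulk should barely affect access to the beads. The starting DNA's disulfide does not react with NHS esters.

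Both materials thus offer one equivalent amine per molecule. In the same amine-free coupling buffer, the conjugate and starting DNA should be immobilized in similar proportions.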